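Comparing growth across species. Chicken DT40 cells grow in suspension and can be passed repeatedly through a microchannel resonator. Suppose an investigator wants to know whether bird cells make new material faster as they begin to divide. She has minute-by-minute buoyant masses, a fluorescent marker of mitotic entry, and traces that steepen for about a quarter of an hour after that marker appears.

A steeper trace need not mean faster synthesis. Animal cells swell by roughly 10–20% in mitosis, and although water is almost neutrally buoyant, accompanying solutes are not. A cell doubling in nine hours gains about 2% in 15 minutes, so an extra 0.3% inflates its rate by about 15%. Dry mass also includes solutes, and a simultaneous rise in translation does not exclude them.

The remedy is to weigh cells in vehicle and in EIPA, a sodium–proton exchange inhibitor. Begin at 10 µM, present from one to four hours before mitosis onward, and adjust until volume measurements show suppressed swelling with normal G2 growth. For each cell, calculate

R = (slope/mean mass, first 15 minutes of mitosis) ÷ (slope/mean mass, last 30 minutes of G2).

Mean vehicle R minus mean inhibited R estimates the swelling-associated share, and the inhibited rate better represents net biosynthesis. This holds only if ten-minute O-propargyl-puromycin pulses show that EIPA leaves prophase translation unchanged. Support for the approach comes from one mouse line, so verify each condition in chicken cells and never borrow a correction factor.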